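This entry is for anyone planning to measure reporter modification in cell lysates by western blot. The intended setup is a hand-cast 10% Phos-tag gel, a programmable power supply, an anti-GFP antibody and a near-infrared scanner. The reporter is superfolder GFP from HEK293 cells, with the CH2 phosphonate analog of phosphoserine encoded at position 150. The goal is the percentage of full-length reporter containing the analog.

The usual first move is to program a long run and trim the blot around the serine and phosphoserine bands. That could discard the signal. On 8% Wako gels, this analog GFP runs far above both before they separate. Other formulations may differ, so begin with a short run and verify it.

1. Load E. coli serine, phosphoserine and analog standards on two identical gels. Stop one early and run the other until phosphoserine resolves, to reveal the analog's position and any spreading.
2. If the analog is well above both on the early gel, program that time. Merged serine and phosphoserine bands cost you nothing when measuring incorporation. Otherwise, choose a time that isolates the analog standard.
3. Soak the gel in EDTA-containing transfer buffer and blot its whole length, because Phos-tag hinders transfer and the analog may lie high.
4. Confirm the residue in purified reporter by tandem mass spectrometry, since mobility alone cannot identify it.
5. Scan below saturation to keep signals proportional. Report the band matching the analog standard as a percentage of all full-length reporter bands.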